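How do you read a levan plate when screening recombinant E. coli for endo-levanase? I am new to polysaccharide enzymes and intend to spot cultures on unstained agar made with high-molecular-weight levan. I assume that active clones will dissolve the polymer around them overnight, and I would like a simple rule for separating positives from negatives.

The customary rule is to pick clear halos, and its weakness is that an active clone can make the agar cloudier instead. BT1760 expressed without its signal peptide in BL21(DE3) can do this on roughly 5 MDa levan, while concentrated purified enzyme gives a clear centre edged with turbidity. Partial digestion probably causes the clouding, and further digestion the clearing.

Spot 5 µL of each overnight culture next to an empty-vector control, incubate overnight at room temperature, and note both kinds of zone. Melt plugs from the zones, their borders, distant agar and the control, then run silica thin-layer chromatography (TLC) with sugar standards.

For another enzyme, host, levan or incubation condition, check the appearances before scaling up. Compare enzyme dilutions, buffer, heat-inactivated enzyme, and expressing and empty-vector cells for two days, with and without levan. Turbidity is worth scoring when it depends on active enzyme and levan and comes with oligosaccharides. Failing that, screen by TLC or reducing sugars.

As your default, keep anything cloudy or clear, and call it positive once TLC shows a ladder absent from distant and control agar.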